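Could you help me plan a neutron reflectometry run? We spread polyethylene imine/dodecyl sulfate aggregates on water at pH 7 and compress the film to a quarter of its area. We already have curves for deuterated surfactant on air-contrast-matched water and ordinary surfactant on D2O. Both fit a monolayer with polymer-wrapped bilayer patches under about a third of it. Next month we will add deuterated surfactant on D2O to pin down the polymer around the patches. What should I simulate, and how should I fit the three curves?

Keep one monolayer model, but let each contrast have its own amount of bilayer and attached polymer, including none. A fully shared fit assumes that deuteration leaves the film unchanged. In these films, coverage like yours can become undetectable with deuterated surfactant on D2O, even when the other two contrasts agree. The mechanism is unproven, so test for this under your conditions.

1. Simulate every contrast from zero coverage to well above a third. For the new one, start with the monolayer alone. Remove both the bilayer and the polymer beneath it, keeping the polymer bound to the monolayer.

2. Calculate each layer's scattering length density as Σφᵢρᵢ, summing volume fraction times scattering length density and correcting for proton exchange. A 40% deuterated bilayer differs from D2O by only about 0.15 × 10⁻⁶ Å⁻², against about 2.5 × 10⁻⁶ Å⁻² for a 60% polymer layer. Deleting only the bilayer would therefore barely change your simulation.

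3. Share the chain, headgroup and bound-polymer parameters, with equal molar amounts of chains and headgroups.

4. Share the patch layers' thicknesses, but free their volume fractions by contrast. Compare this with a fully shared fit, and keep the separation only if it clearly helps. Do this before altering the bound polymer to suit the new curve.

5. Calculate the surfactant excess, Γ = Σφd/(N_A V), from each layer's surfactant fraction φ and thickness d, Avogadro's number N_A and molecular volume V. Compare it with data on air-contrast-matched water at Q = 0.01–0.03 Å⁻¹. Exceeding about 4.2 μmol/m², a full monolayer, supports patches for that isotopic composition only.

If the new coverage fits to zero, report "no extended structures resolved". The bilayer is nearly invisible there, and film variability or misassigned polymer could contribute. Allow time for repeat films and ellipsometry on all three compositions.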